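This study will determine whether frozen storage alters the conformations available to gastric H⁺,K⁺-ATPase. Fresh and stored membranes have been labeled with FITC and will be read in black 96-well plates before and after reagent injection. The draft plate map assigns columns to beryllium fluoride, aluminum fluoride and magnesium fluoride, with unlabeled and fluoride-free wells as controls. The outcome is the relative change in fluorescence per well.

Aluminum fluoride wells will be excluded from conformational analysis, because this mixture can heavily quench FITC in an apparently nonspecific way. Neither planned control contains both dye and complex, so neither would detect it. No quenching correction will be subtracted, since free and bound dye may respond differently. Radiolabeled antagonist binding will address that state.

The freed wells will receive 5 mM MgCl₂ and 5 mM phosphate to form true E2P. Within each storage group, beryllium and magnesium fluoride will be compared with this reference by the sign and size of 100 × (plateau − baseline)/baseline, adjusted for dilution and drift.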